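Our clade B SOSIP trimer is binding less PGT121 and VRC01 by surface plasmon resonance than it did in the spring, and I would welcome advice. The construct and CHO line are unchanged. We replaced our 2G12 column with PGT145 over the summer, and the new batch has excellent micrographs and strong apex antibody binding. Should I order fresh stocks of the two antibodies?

Test the column first. PGT145 can pull out a subset of glycoforms that binds less antibody at the V3-glycan and CD4 sites, although it targets neither and the trimers look perfectly folded. Divide a single harvest between PGT145 and 2G12, polish both by the same size exclusion, and run your present antibody stocks against equal captured amounts. Include the other epitope clusters, treating none as a constant standard. The effect may vary with genotype, but if the loss follows the column, return to 2G12 for work on those two sites.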